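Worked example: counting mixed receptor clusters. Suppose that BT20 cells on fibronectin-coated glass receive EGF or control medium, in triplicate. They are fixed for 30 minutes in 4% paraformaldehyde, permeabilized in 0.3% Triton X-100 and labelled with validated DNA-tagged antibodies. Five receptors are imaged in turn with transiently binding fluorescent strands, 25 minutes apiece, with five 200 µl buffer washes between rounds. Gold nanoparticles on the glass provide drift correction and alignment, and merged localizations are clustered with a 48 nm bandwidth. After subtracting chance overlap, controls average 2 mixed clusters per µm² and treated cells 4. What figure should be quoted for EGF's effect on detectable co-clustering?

I start from what sequential imaging with DNA strands was developed on: DNA origami and well-fixed cellular structures, which stay still relative to the glass. Gold on the coverslip only corrects motion that the targets share with it, so I need these receptors to stay put for over two hours of imaging and washing.

Membrane proteins can retain some mobility after formaldehyde fixation, and a loosely attached cell could shift during a wash. To alter the count substantially, either movement would have to approach the 48 nm bandwidth. Here the cells are spread on fibronectin and crosslinked for a full 30 minutes, and Triton extracts much of the fluid bilayer in which receptors would diffuse. I therefore expect the retained clusters to be well anchored, with small residual shifts affecting both groups similarly.

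I also wonder whether EGF simply crowds receptors into more accidental overlaps, but chance overlap has already been subtracted.

I would quote a twofold increase in detectable mixed-cluster density, from 2 to 4 per µm², which is an extra 2 per µm² or a 100% rise. That describes proximity at this clustering scale, without establishing direct receptor binding.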